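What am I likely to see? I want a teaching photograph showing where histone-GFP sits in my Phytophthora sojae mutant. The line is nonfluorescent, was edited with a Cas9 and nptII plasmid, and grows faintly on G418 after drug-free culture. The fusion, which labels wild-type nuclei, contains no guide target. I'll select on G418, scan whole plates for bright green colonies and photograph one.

You might fear that the old Cas9 will cut your construct, but it has no target there. The faint growth does tell me that a function you are treating as lost is still partly present, and such remainders add up. In nanopore sequencing, supposedly blocked DNA ends probably still capture adapters, enough to spoil a run when ends are plentiful. Your partly silent nptII will likewise let many untransformed colonies grow. To equate resistance with transformation, you would need a recipient with no transcript or resistance left, though it could keep the DNA.

But your question never relies on that equation. The old marker cannot make GFP, so those survivors will be dark and your scan will pass over them. Expect many dark colonies and, most likely, green nuclei in the bright ones. Go ahead as planned, and photograph a bright one.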